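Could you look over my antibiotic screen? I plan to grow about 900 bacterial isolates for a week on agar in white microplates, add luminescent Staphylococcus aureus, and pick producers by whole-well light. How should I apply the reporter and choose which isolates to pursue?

Most people would reach for an agar overlay. That can leave glowing survivors encircling a potent producer, and with your reporter it misclassifies many more strains than broth does. Escherichia coli Xen14 is largely indifferent to format, so compare both on known strains whenever you change the pairing.

For yours, pipette on 100 µL of broth containing 5 × 10^5 CFU/mL, in triplicate. Read at 24 and 48 hours, selecting wells no brighter than the reporter-free mean plus four standard deviations. Retest for inhibition zones, budget for losing about half, and pursue those that pass.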